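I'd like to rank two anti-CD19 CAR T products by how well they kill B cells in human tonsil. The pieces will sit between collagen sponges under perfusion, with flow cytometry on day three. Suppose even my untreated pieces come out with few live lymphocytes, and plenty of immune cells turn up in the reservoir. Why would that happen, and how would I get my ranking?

Tonsil perfused between sponges does shed immune cells and lose viability over three days, and embedding in 0.5% agarose improves both. The reason is unsettled. Flow may carry off cells that a gel would hold in, or the gel may spare the tissue from shear and compression. Finding cells in your reservoir cannot distinguish these explanations.

Change the mount first, because your ranking depends on keeping B cells alive in the controls.

Set four 3 mm cubes per chamber in 300 µL of 0.5% agarose at 40 °C. Once it gels, perfuse with 10 mL of medium containing IL-2 and IL-7, moving 3 mL in and out at 1 mL/min with five-second pauses.

At 24 hours, add one million CFSE-labeled cells per chamber, giving donor-matched chambers the first product, the second product or untransduced T cells. Leave the gel intact, since CAR T cells enter embedded tonsil in small numbers and deplete its B cells.

Harvest 48 hours later, confirm entry in sections, and rank the products by live B cells remaining relative to the untransduced control.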